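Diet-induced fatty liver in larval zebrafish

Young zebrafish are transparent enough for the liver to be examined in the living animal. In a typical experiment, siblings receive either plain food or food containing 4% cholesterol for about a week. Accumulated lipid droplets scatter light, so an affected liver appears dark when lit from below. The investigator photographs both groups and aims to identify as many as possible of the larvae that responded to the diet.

Hold both groups in clean water without food for about 48 hours before scoring. Opacity strengthens during this interval until nearly all cholesterol-fed larvae show it. Immediate scoring can miss a quarter to a third of responders, and a single day of fasting is little better. Check that the equally fasted controls remain clear, since starvation itself can cause fatty liver. The timing rests on limited evidence, so confirm it by imaging individually housed larvae at 0, 24 and 48 hours. Report the result as fasting-associated steatosis, giving the fast's duration.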